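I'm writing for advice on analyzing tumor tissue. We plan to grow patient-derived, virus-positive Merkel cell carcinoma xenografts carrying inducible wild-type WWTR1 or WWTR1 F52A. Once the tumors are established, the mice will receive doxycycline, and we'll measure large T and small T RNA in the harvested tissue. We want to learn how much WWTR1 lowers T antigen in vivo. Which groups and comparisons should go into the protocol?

Most people would start by dividing the wild-type tumors' values by those of the F52A tumors. In cultured MKL-1 cells, that exaggerates repression, because F52A drives T antigen up as wild type drives it down. It remains unknown whether tumors show the same rise, so your design has to be able to detect it.

Add tumors carrying inducible GFP in the same vector, on the same doxycycline regimen, and include uninduced tumors for each construct. Treat each mouse as a biological replicate. Compare wild type and F52A individually with induced GFP. The first comparison sizes any repression, and the second tests whether it requires TEAD binding.

If the uninduced groups differ, work out log2(induced/uninduced) for each construct and subtract the GFP result. Save tissue for a large T blot, because even a halving may not reach significance by qPCR.

Write the GFP group into the protocol now, and use it as your reference unless F52A proves to match it closely for T antigen.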